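Dear student,

Anyone extracting RNA from sputum would expect a DNA-removal column to remove the DNA. Yet bacterial DNA gets through, probably because tough bacteria stay whole in a buffer intended for human cells. Breaking them with ceramic beads first lets the column work.

Similarly, an effective antibiotic can appear useless against bacteria in tubing implanted under a mouse's skin. Tissue plugs the tube and probably excludes the drug, so experimenters split it lengthwise. In both cases, treating the outside is mistaken for treating the inside.

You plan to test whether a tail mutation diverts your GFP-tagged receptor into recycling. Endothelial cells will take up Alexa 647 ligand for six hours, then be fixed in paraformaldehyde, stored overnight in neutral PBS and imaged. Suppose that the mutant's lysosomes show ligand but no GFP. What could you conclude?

Your lysosome is another closed container, and you are trusting PBS to neutralize its contents. Acid dims GFP while sparing Alexa 647, so a delivered receptor could look recycled. Residual acidity is unproven, and the evidence covers one receptor, but GFP invisible after such handling can appear upon permeabilization.

Open the membranes before claiming recycling. Because you need the structure preserved, use mild detergent. Mark lysosomes with fixable dextran, fix duplicate dishes of mutant and wild type, and give one of each 0.25 mg/mL saponin in neutral PBS for 20 minutes. Compare GFP in dextran-positive compartments at identical settings. If it appears, the tag arrived and was masked.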